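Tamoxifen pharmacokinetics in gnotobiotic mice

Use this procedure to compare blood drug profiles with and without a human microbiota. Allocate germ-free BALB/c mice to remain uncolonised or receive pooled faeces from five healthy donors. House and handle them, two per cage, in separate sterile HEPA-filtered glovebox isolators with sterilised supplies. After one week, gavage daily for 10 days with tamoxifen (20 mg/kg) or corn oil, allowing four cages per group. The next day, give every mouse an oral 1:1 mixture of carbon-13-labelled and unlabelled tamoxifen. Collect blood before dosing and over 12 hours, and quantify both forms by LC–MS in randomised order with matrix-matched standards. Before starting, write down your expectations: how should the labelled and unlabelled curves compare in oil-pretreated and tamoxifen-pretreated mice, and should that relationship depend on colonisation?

Stable-isotope co-dosing relies on the body treating two forms alike while the instrument tells them apart. Tamoxifen meets the first requirement well. Carbon-13 doesn't exchange away, its kinetic isotope effect is negligible here, and both forms share the same vehicle, enzymes and gut. As for the second, natural isotopes give tamoxifen signals of roughly 29% at one mass unit higher and 4% at two. With a multiply labelled tracer, overlap is small, and single-form standards let you correct it.

The design also relies on germ-free mice staying that way through repeated gavage. Contamination could blur the difference between groups, but separate sterile isolators, with sterilised supplies and handling inside, make it unlikely. An endpoint faecal check would confirm their status. Even a contaminant couldn't separate the two curves, since bacteria would process both forms alike.

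What can separate them is drug already present. Tamoxifen's half-life in mice is roughly several hours to half a day, so some unlabelled drug should remain a day after the tenth dose. Your predose sample measures this, and the labelled form follows the new dose alone.

In oil-pretreated mice, expect both forms to start at zero and give superimposable curves, with a ratio near 1:1. In tamoxifen-pretreated mice, expect the unlabelled curve to start above zero and exceed the labelled curve by a declining residual amount, with the ratio falling towards one as the new dose is absorbed. That pattern should hold with or without a microbiota. Colonisation may raise, lower or reshape both curves together, and may alter the size of the carryover, but the two forms from the final dose should still track each other. Use the labelled curve to compare that dose's exposure across groups.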